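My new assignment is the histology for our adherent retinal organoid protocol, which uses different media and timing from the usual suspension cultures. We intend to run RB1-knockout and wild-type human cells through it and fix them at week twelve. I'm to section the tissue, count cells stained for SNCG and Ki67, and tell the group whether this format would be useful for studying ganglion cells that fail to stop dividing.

My count depends on SNCG meaning a ganglion cell. In RB1-null human retinal organoids grown by other means, dividing cone precursors express it too, and the staining suggests neuronal expansion even as the sequenced ganglion share falls. I don't know whether our protocol produces that overlap, and a few sections will tell me.

I'll take knockout and wild-type tissue of the same age and put DAPI, Ki67, SNCG and a cone antibody on each section. RXRγ is my first choice, provided it marks the tumor-like cells and leaves wild-type ganglion cells unlabeled. Failing that, I'll try CRX or OTX2. I wouldn't spend that channel on ELAVL3, since cone precursors can transcribe it as well. Then I'll step through z-stacks and ask how often SNCG and the cone signal belong to one cell.

If that happens often, the cone antibody goes on every section and those cells get a separate total. If it seldom happens, I'll keep SNCG and Ki67, checking the cycling cells for the progenitor marker VSX2 before I call any of them neurons.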